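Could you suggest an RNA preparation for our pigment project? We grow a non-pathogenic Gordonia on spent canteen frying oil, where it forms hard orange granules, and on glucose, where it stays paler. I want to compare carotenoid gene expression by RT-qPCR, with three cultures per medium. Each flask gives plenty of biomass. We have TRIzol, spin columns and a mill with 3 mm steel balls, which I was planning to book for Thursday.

Skip the mill and digest the cells. Gordonia's waxy envelope invites force, but steel balls tend to give no RNA or degraded RNA. Lysozyme works reliably if you use far more than usual.

1. Collect about 10 mg of wet cells.
2. Wash the oily granules with 500 µL of 0.1% Tween 80, then 500 µL of 0.5% NaCl. Remove all liquid.
3. Resuspend in 100 µL of **40 mg/mL lysozyme and hold at 37 °C for one hour**, without detergent. This step decides the outcome.
4. Add your silica column kit's lysis buffer and finish as directed. TRIzol is unlikely to give intact RNA from this digest.
5. Treat with DNase and include controls without reverse transcriptase, since much DNA can carry over.

Try both media first, looking for crisp 23S and 16S gel bands at a ratio near 1.4–1.5. If about nine preparations in ten pass, grow four flasks per medium to secure three.

Whether transcripts shift during the warm hour is unknown, so check any modest difference against cells stabilized at harvest.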